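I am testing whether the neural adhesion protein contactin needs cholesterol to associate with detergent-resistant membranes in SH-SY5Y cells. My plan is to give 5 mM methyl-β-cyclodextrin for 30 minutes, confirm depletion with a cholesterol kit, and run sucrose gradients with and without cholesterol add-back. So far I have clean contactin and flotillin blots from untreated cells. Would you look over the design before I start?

The most useful change is to measure phosphatidylcholine and sphingolipids in every condition. At a mild dose like yours, their shares can drop and a protein can stop floating although bulk cholesterol reads normal. Add-back can still restore flotation, possibly because cholesterol makes up for the missing lipids. Your kit could then suggest that the treatment failed, while your rescue suggests that it removed cholesterol.

1. Alongside the gradient dishes, plate vehicle, treated, add-back and time-matched recovery dishes. The last group shows what returns without added cholesterol. Perform at least three independent experiments.
2. Wash and homogenise the cells, discard nuclei, and collect membranes without detergent at 100,000 × g for one hour. Determine protein and cholesterol. Blot total contactin and flotillin so that you can tell movement from disappearance.
3. Make chloroform and methanol extracts. Measure phosphatidylcholine and sphingolipids by mass spectrometry, or by thin-layer chromatography with standards and densitometry in the linear range.
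4. Convert every lipid to an amount per milligram of protein, then take 1 − treated/vehicle as its fractional loss. Percentages alone distort the picture because one class rises when another falls.
5. Go ahead with the gradients even if the kit shows no depletion, without automatically increasing the dose. For both proteins, divide buoyant signal by the sum over the gradient.

If cholesterol is the only lipid lost, and add-back brings it and contactin flotation to baseline, you have support for your hypothesis. If others drop, write that the association is cyclodextrin-sensitive and restored by cholesterol loading. Look for excess cholesterol or unrepaired lipid losses after add-back, since either may signal compensation. To establish the requirement, suppress cholesterol synthesis and look for the same shift.

Reports are mixed, and similar doses often remove plenty of cholesterol, so use these measurements to check your line. Remember too that a bulk assay may miss depletion limited to the cell surface.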